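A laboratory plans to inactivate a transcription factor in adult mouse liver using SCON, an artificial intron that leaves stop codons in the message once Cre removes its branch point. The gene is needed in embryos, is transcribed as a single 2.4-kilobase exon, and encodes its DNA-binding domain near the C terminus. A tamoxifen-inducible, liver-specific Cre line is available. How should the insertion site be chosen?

Embryonic lethality from deletion is no obstacle, since Cre will be induced in adults. A subtler matter is that recombination leaves a working splice donor behind, and an unpartnered donor can join a later acceptor. In a gene with several exons, this can remove both the stops and the rest of the host exon, possibly sparing protein function if the frame is kept. Findings vary between laboratories, so such alleles need a frameshifting site and a check of the host exon's downstream junction.

That route requires a native acceptor farther along the transcript. This gene has only one exon and offers none, so skipping is not expected, and divisibility of the remaining length by three is irrelevant.

The laboratory should follow the ordinary rules. It should choose an early coding position ahead of the DNA-binding domain, with a suitable splice context and a specific guide, and validate the knockout as usual.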